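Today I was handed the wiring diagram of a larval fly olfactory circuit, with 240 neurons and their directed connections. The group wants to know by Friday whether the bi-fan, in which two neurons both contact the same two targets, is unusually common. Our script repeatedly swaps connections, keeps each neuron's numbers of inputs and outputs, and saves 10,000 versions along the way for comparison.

Those versions are saved along one path, each inheriting wiring from the last. They could be similar enough to understate the spread and inflate significance, so I need to see the answer repeat. I'll run four seeds and compare histograms, means, standard deviations and verdicts. If they differ, I'll add swaps before and between saves, and report "unresolved" if that fails. I also need to check whether the script divides by all connected four-neuron subgraphs, since that total shifts and can reverse the verdict. I'll make count primary and show both.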